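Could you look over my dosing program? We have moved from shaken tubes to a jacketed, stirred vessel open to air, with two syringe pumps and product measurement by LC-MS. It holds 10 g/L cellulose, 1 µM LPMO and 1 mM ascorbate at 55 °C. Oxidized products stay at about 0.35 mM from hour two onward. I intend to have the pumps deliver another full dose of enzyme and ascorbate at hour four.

Leave the ascorbate pump off until you know it helps. Even after four aerated hours at that temperature, there can be enough reductant and cellulose for new enzyme to resume work. More ascorbate can cut the yield, probably because the resulting peroxide damages the LPMO.

At hour four, withdraw four portions of slurry. Give one enzyme, one ascorbate, one both and one nothing, using your starting doses. Keep them warm and aerated for about 20 hours, then compare products, allowing for dilution. If enzyme alone works, program only that pump, unless the combination beats it.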